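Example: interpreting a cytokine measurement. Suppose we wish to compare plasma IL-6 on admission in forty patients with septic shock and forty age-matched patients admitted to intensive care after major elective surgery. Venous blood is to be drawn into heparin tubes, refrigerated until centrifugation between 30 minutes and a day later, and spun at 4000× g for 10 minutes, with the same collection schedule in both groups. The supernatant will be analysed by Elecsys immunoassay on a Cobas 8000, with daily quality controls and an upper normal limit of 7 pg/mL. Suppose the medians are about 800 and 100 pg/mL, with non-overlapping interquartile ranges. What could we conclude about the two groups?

If this comparison misled you despite good daily quality controls, the likeliest culprit would be the wait before centrifugation, which those controls never experience.

Cells might rupture and release IL-6, particularly in septic blood. However, blood cells store little of it, since it is mostly made on demand and secreted. Leakage would have to add hundreds of pg/mL preferentially to the septic samples to explain your gap, which is implausible.

Leukocytes could also make new IL-6 in the tube, stimulated by microbial products already in septic blood. A shared schedule would not cancel that, and it could matter in heparinised blood left warm for hours. Refrigeration largely stops synthesis, however, and IL-6 itself is reasonably stable for a day in the cold. Any remaining drift should be small beside an eightfold difference.

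You could conclude that admission IL-6 is substantially higher in the septic shock group, about eightfold at the median, with the central halves of the distributions separated. Both groups are well above normal, at roughly 114 and 14 times the upper limit, consistent with major surgery itself causing inflammation. Individual patients may still overlap, so this does not by itself establish a diagnostic cutoff.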